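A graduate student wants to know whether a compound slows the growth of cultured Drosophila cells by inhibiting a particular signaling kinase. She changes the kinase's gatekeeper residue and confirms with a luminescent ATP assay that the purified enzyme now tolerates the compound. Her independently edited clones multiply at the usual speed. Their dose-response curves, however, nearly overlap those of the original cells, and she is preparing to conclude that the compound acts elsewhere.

Measure the mutant's phosphorylation of a separate substrate before interpreting those curves.

**Question 1. How should she measure it, and why?**

She should compare both enzymes without inhibitor, normalizing to enzyme amount. Her ATP assay cannot distinguish substrate phosphorylation from autophosphorylation, which may persist in a damaged kinase. Cells can tolerate losing half the activity, apparently by shifting work to another kinase. If the compound inhibits that backup too, resistance can be erased or inverted. Ideally, she should try several substitutions and keep the resistant one closest to wild-type activity.

**Question 2. What belongs in her next growth experiment?**

She should list paralogs and coexpressed kinases in the pathway and test her inhibitors against them, taking small gatekeepers first. Wild type and independent clones then need full curves with four compounds:

- Her original compound repeats the comparison.
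- A selective backup inhibitor reveals increased reliance on the backup.
- A second target inhibitor, which spares the backup and which the mutant enzyme resists, tests resistance without that interference.
- An unrelated drug detects general sensitivity changes.

For each, she calculates R = EC50(mutant)/EC50(wild type), deriving confidence intervals from log ratios across enough independent experiments to detect 1.5-fold differences.

**Question 3. What can she conclude?**

An R clearly exceeding one only for target inhibitors favors on-target action. With a weakened allele, an R around one settles nothing, since another target may dominate or opposing effects may cancel. An R under one suggests greater dependence on something else the compound hits. Compensation is supported when clones are hypersensitive to the backup inhibitor but not to the sparing or unrelated compounds.

The evidence for this mechanism is indirect and comes from a single kinase. She should check unclear results by measuring substrate phosphorylation in treated cells and asking whether restored kinase activity removes any hypersensitivity. Unchanged backup transcripts cannot exclude compensation, and finding compensation does not prove on-target action in wild type.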